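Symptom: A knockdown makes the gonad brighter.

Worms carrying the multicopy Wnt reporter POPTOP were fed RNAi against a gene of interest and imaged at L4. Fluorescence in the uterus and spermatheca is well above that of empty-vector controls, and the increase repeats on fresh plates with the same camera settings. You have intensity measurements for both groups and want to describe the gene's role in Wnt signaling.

The tissue and stage matter here. In the L4 somatic gonad, POPTOP can rise with nuclear POP-1, which ordinarily represses targets. Even losing the activator LIT-1 brightens it two- to threefold, so your increase could mean either stronger signaling or failed POP-1 export.

Remedy: Run sys-1 RNAi and a temperature-sensitive lit-1 mutant shifted for the final day, expecting dimming and brightening, respectively. Results differ among labs, so confirm both directions yourself. Check that reducing pop-1 or sys-1 removes your increase, although this alone cannot classify the gene.

The deciding evidence is localization and fate. Image GFP::POP-1 and LIT-1::GFP in the gonad, where more nuclear POP-1 with less LIT-1 suggests impaired export. Treat mothers and count their offspring's seam cells, normally 16 per side. Divide posterior by anterior nuclear GFP::POP-1 in seam sisters. A shift from about 0.75 toward 1 indicates lost asymmetry.

Excess nuclear POP-1 with fewer seam cells suggests that the gene restrains POP-1 and may promote signaling, though seam evidence is indirect. Without corroboration, report only that knockdown raises the reporter.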